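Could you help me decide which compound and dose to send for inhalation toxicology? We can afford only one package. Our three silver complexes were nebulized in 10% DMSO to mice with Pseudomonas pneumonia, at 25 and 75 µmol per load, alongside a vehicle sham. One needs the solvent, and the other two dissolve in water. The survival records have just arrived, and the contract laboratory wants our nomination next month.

Most people would subtract the sham and nominate the best arm. That could send the wrong compound forward at too low a dose. DMSO may wipe out most of a soluble silver complex's high-dose benefit and invert its dose response, which sham subtraction cannot repair. The evidence is slim, so check with your own compounds before committing.

Run both soluble complexes in water at both doses. Concurrently, run the third in the least DMSO that dissolves its top dose, with an infected sham for each vehicle. Add the soluble pair in that DMSO vehicle as bridging arms, funding the 75 µmol arms first.

Subtract the matching sham from each arm. At each dose, calculate benefit in DMSO minus benefit in water, with a confidence interval. If the intervals exclude a difference that would change your choice, rank all three together. Otherwise, nominate a specific formulation and dose, and commission toxicology on exactly that. Should the third complex worsen with dose, examine airway cell toxicity and a DMSO-free formulation before dropping it.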